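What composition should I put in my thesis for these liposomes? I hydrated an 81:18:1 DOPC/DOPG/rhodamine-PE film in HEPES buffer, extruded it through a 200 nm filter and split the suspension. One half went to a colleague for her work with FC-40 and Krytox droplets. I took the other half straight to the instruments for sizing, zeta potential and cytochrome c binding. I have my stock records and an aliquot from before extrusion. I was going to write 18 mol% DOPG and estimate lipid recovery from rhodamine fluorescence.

Write 18 mol% DOPG, and go ahead with the fluorescence estimate.

The mixing ratio would be unreliable if your liposomes had been fused inside fluorinated-oil droplets and released again. That treatment keeps DOPG roughly three times as well as DOPC or rhodamine-PE, changing both the surface charge and the amount of dye per lipid. However, you split the suspension before any oil was involved. Your half underwent only hydration and extrusion, which do not appreciably change the proportions of these lipids.

The routine procedure is enough:

1. Calculate the moles of each lipid from your records. If the stocks were specified by mass, use the molecular weight of the salt form supplied. Divide each amount by the total to confirm 81:18:1.
2. Mix the saved aliquot thoroughly and make a dilution series from it. Its lipid concentration is the amount in the film divided by the hydration volume, provided that the film was fully resuspended.
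3. Dissolve these standards and a protein-free sample of your extruded liposomes in the same buffer and detergent. This removes differences in scattering and dye quenching.
4. Read the rhodamine fluorescence, subtract a matching blank and interpolate within the linear range. Correct for dilution to obtain the total lipid concentration. The dye is a valid tracer because material left in the extruder has essentially the same composition as material that passes through.
5. Multiply that concentration by the full volume collected before splitting, and divide by the amount of lipid loaded to get the recovery. Use the measured concentration in your binding fits, multiplying by 0.18 if you need total DOPG.
6. Report the nominal composition, filter pore size, measured diameter and zeta potential, together with the buffer, pH and temperature.

You have no reason to adjust the recipe or arrange LC-MS retention measurements for these samples.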